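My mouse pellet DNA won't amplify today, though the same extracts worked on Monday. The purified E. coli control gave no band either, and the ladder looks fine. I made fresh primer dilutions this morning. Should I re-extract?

No, don't re-extract. Your purified E. coli control failed too, so the fault is in the PCR, and this morning's primer dilutions are the prime suspect. The extracts worked on Monday, and the good ladder shows that the gel and stain are fine.

Most likely a primer was diluted too far, one went into both tubes, or the wrong stock was picked up. Thaw the stocks completely, vortex and spin them, and check their names and concentrations. Then remake the dilutions with fresh nuclease-free water or 10 mM Tris. For 10 µM from a 100 µM stock, use 10 µL plus 90 µL, and add 0.5 to 1 µL of each primer per 25 µL reaction. Check what you diluted with this morning, too, since a concentrated EDTA buffer would tie up the magnesium.

The next possibility is something left out of the master mix, usually polymerase or dNTPs, followed by a wrong or edited cycler program. Tick off components as you add them, and check the run log against Monday's, especially the annealing temperature and any hot-start activation.

One small run will sort it out. Make a fresh mix without primers and test the E. coli DNA with this morning's dilutions, the remade ones and Monday's if any remain. Add one mouse extract and a water control with the remade primers. If only this morning's dilutions fail, throw them out and rerun your samples. If all the primer sets work, it was a one-off setup slip.

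If nothing amplifies, try fresh polymerase, buffer and dNTPs with a colleague's working primers alongside your own, and reorder yours if only theirs work. Should the control recover while the mouse DNA stays blank, try the extract at 1:10 with BSA at about 0.4 µg/µL before considering re-extraction.

Once it's working, freeze the good dilutions in small aliquots, and keep one back to compare with each new batch.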